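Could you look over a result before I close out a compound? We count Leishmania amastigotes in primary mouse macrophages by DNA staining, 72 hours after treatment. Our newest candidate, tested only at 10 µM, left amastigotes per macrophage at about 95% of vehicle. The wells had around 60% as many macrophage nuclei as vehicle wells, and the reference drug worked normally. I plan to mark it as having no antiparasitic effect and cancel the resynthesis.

The missing 40% of your macrophages is what catches my eye, because it leaves this result unresolved. A stain can count damaged parasites until they are cleared. In P. vivax hypnozoite imaging, clearance often fails at host-toxic doses, so a selective compound can reduce counts at low concentrations and appear inactive at high ones. That evidence comes from one platform, with an unproven mechanism, so treat it as a possibility to test in Leishmania.

Before cancelling, run 1 and 0.1 µM, counting both amastigotes and host nuclei. Calculate inhibition as 100 × (vehicle − test)/(vehicle − reference drug). If inhibition appears, run about twelve threefold dilutions from 50 µM in duplicate and find the concentration causing 20% nuclei loss. Fit the sigmoid without points that are both toxic and rebounding, while still displaying them. Should a rebound occur without host damage, inspect solubility, dispensing and segmentation.

Keep the compound only if it reproducibly lowers parasite counts with no macrophage loss. It will probably prove nonselective, but the 10 µM wells cannot tell you that.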